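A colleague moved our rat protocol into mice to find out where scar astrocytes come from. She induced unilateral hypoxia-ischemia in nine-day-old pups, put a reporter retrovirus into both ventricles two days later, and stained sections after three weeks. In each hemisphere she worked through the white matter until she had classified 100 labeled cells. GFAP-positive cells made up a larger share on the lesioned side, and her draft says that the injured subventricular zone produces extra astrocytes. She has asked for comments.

The draft claims a larger number, but stopping at 100 cells discarded the totals needed to show it. The lesioned total is probably smaller. Retrovirus mostly labels dividing progenitors, which this insult kills acutely, and the resistant stem cells are probably too rare to make up the loss so soon. Astrocytes can thus gain share while becoming fewer.

She should return to the slides, sample the whole white matter region systematically, and estimate total labeled cells on each side. For each mouse, R is the lesioned total divided by the contralateral total, and

astrocyte count ratio = R × (lesioned astrocyte fraction / contralateral astrocyte fraction).

A doubled share, for example, means extra labeled astrocytes only if R exceeds one half. The figure should show both counts and fractions, with ambiguous cells listed separately and hypoxia-only shams checking the baseline.

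Evidence for the deficit comes from one rat model at one injection time, so her recount must establish whether it occurs in mice. Even a real astrocyte gain would not prove a fate switch, since selective death may have changed which founders were labeled.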